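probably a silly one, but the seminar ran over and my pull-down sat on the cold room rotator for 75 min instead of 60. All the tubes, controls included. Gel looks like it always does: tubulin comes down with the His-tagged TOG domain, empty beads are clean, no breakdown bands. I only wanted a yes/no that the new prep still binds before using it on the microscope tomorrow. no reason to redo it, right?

Right, there's no reason to redo it. An extra 15 minutes in the cold makes no practical difference to this kind of pull-down, and the controls had the same treatment. Tubulin comes down with the TOG domain, the empty beads are clean and nothing has degraded, so you have your yes. Note the 75 minutes in your notebook and go ahead on the microscope.

Tomorrow, give the aliquot a hard, cold spin for 5 to 10 minutes just before use, since small aggregates that don't matter on a gel can be a nuisance when imaging.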